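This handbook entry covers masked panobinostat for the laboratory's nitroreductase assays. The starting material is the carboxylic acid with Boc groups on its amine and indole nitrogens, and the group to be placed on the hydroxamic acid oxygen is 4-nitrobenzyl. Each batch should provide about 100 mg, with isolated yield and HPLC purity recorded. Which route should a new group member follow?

Use ordinary alkoxyamine coupling. A different route is advised for the 1-methyl-2-nitroimidazol-5-ylmethyl mask, whose alkoxyamine is known from hands-on work to be unstable. There, the protected hydroxamic acid is made first and alkylated. This preparation uses nitrobenzyl, whose reagent can be isolated and couples well.

1. Release O-(4-nitrobenzyl)hydroxylamine from its phthalimide precursor with hydrazine, since it survives this treatment. Work in a fume hood, because hydrazine is toxic.
2. Isolate the alkoxyamine free of hydrazine, which would otherwise compete for the activated acid.
3. Combine it with the protected acid, PyBOP and triethylamine in THF. The mask is already bonded to oxygen, so its position in the product is guaranteed.
4. Follow consumption of the acid by TLC, then purify and record NMR spectra, so that coupling by-products are not carried forward.
5. Remove the Boc groups and record yield and HPLC purity, because the assay needs accurately prepared stocks.

Going through the free hydroxamic acid would spend an extra scaffold step to avoid a sound reagent. Make every nitrobenzyl batch by coupling.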